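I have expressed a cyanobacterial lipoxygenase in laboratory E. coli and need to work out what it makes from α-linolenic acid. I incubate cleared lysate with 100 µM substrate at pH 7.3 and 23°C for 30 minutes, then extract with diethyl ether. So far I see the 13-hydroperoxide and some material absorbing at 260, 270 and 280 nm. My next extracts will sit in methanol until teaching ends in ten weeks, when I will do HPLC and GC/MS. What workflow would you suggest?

Change the solvent before you put those samples away. Your triene may include a 15,16-epoxide that is far more durable than leukotriene A4 and apparently survives this kind of incubation and extraction. Simply standing in methanol gradually replaces it with equal amounts of two 9-methoxy-16-hydroxy artifacts.

Minimize acid, remove water and evaporate without warming. Analyze some immediately. Store most in about 1 mL of dry acetonitrile under argon at −80°C, using amber glass and a PTFE-lined cap, and reserve a little in methanol.

Reduce and esterify with brief methanol exposure. Run silica HPLC with 0.7% isopropanol in hexane at 210 nm, followed by 5% at 270 nm. Any methoxy pair should elute after the 13-hydroxide and before the diols. Examine the trimethylsilyl derivatives before and after hydrogenation. Once hydrogenated, the adducts should give m/z 201 and the 9,16-diols m/z 259.

A pair that builds up exclusively in methanol indicates that you extracted epoxide. Its longevity is inferred from just one enzyme system and acetonitrile storage is unvalidated, so use the immediate analysis as your reference.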